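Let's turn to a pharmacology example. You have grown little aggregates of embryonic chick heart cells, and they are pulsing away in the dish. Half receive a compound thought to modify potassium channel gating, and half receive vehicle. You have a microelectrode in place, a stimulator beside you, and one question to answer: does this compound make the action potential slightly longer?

In self-firing cells, the voltage reached between beats helps shape the next beat. Stimulate early and you may erase a drug effect that develops during that interval. So first record the natural rhythm, injecting nothing, and compare duration, take-off voltage and upstroke speed at overlapping cycle lengths. Then pace as slowly as both groups allow, ideally around one hertz or less, counting failures, because rapid driving weeds out long action potentials. We are borrowing a tentative explanation from human stem-cell work, so check whether pacing actually removes a take-off difference in your aggregates.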